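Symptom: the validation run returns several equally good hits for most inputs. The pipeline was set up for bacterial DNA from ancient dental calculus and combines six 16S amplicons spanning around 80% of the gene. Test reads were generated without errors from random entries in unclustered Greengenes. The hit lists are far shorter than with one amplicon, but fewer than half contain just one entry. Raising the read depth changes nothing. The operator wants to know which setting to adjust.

**Likely cause.** The pipeline is probably working. With this design, roughly six entries in ten cannot be singled out, usually because another entry differs from them only in unsequenced positions. More depth merely rereads the same bases.

**Check.** Using the pipeline's own prepared database, predict all amplicons with about two mismatches allowed per primer. Remove primers and unread bases. Group entries that agree in every region, recording a missing product as a separate state. Calculate p, the share of entries that amplify and stand alone. Expect about 0.4, although that guide comes from one panel and your count takes priority. Among N inputs, about Np should resolve uniquely. Look for a software fault if the yield is far lower.

**Remedy.** Report tied entries together. Describe each organism's remaining ambiguity as exp(−Σ q ln q), where q denotes its candidates' normalised frequencies. Even a hundredfold fall in this value can leave many candidates. If exact identification is essential, recount p with additional regions or longer reads before changing the assay.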